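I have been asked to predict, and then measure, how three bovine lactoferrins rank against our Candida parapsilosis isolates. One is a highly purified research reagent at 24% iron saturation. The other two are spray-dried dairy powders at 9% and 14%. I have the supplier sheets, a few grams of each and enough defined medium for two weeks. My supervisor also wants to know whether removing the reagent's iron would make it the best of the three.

My first instinct is to rank them by purity times empty binding sites, which would put the stripped reagent on top. But that treats all three as the same molecule. Dairy powders can contain lactoferrin fragments, some of them much more antifungal than the whole protein, so I need to see what is in the jars before predicting anything.

I will start with SDS-PAGE at about 2 and 100 μg per lane. In the overloaded lanes I will look for extra material near 15, 20–30 and 50–60 kDa, then confirm it by MALDI-TOF. The reagent gets the same scrutiny, since research grade does not guarantee intact protein. If only the powders are fragment-rich, I will predict MICs 8- to 16-fold lower for them, even against the stripped reagent.

Next I will split each product three ways. One portion stays untouched. Another is dialysed against pH 3 citrate for a day and water for another day. The third receives ferric nitrilotriacetate at two irons per protein and is then dialysed.

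Dialysis can dilute samples and mimic lost potency, so I will remeasure protein. With iron from ICP-MS, percent saturation is 100 × moles of iron / (2 × moles of lactoferrin).

All nine portions go into one run with a common medium and endpoint, reaching 1,024 μg/ml so that weak samples have a chance to give an MIC. I will read the iron effect within each product and the source effect across the depleted portions. A single doubling settles nothing.

I must also watch my interpretation. If loading inactivates the powders, binding capacity still need not explain their advantage, because iron-loaded protein also resists cleavage into peptides. If activity survives dialysis, fragments may simply have stayed in the bag. My forecast rests on a correlation among few products, so I will assay size fractions before naming a cause.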